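When admission depends on a signal, real cases in which that signal is hard to read get turned away with the false ones.

Take Thetis cells, immune cells of mouse lymph nodes, usually counted by requiring the marker RORγt. One subset makes so little that, in young mice, many of its members can be missed. Selecting on other markers, and examining RORγt afterward, brings them back.

Or take proton currents in small tumour-derived immune cells. Convention requires the current to reverse at a predicted voltage, but leak drags that reading toward zero, so many valid recordings would probably fail. Responses to pH and a blocker identify the channel instead. Both remedies shift selection onto sturdier evidence.

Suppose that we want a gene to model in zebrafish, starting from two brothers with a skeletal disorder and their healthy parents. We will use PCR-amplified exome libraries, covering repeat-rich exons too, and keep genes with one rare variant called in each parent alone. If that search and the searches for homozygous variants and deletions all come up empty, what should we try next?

Before buying more sequencing, find our fragile signal. It is the parental call, which can fail beside repeats much as the reversal measurement fails in a small cell. Our gene may already be sitting in the boys' data. Unlike a scarce marker, though, the allele is fully present in the parent, so a closer look can recover it.

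Rebuild the list from all genes in which the brothers share two rare heterozygous coding or splice-region variants. Let parental genotypes supply only rank and phase. For a variant assigned to neither parent, compare alternate reads, depth, strand balance and nearby indels across the family. Then confirm segregation by Sanger sequencing before ordering any fish.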